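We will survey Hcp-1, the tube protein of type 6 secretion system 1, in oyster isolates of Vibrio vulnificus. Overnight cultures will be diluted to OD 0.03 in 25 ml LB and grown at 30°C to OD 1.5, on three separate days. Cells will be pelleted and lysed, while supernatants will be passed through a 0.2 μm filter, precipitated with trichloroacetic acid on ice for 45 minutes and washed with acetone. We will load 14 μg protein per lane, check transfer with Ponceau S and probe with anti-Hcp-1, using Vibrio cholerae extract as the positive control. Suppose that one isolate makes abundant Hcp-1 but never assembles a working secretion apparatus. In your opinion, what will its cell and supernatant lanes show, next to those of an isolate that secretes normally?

The defective isolate should show a strong Hcp-1 band in its cell lane and no band, or at most a faint one, in its supernatant lane. The normal secretor should show a clear band in both, at roughly 19 kDa and close to the V. cholerae control.

Hcp-1 is made in the cytoplasm and has no signal peptide for general export. It leaves the cell when the assembled apparatus contracts and expels the tube. Without that apparatus, the protein stays inside, so the defective isolate's cell band may be as strong as the secretor's or stronger.

Lysis could also put Hcp-1 in the medium, and trichloroacetic acid would concentrate it. To mimic secretion, though, this isolate would have to leak enough to rival a strain that continually exports the protein. That is unlikely in freshly diluted cultures harvested after only five or six doublings, before prolonged stationary phase brings substantial death. Lacking the apparatus does not itself make cells fragile, the supernatant is separated before the pellet is lysed, and filtration removes stray cells before the acid can break them. The slight background lysis shared by both isolates might give a trace on a long exposure, but should leave the contrast clear.

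With Ponceau S confirming transfer of the supernatant proteins, this pattern on all three days would identify an isolate that produces Hcp-1 but does not secrete it under these conditions.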